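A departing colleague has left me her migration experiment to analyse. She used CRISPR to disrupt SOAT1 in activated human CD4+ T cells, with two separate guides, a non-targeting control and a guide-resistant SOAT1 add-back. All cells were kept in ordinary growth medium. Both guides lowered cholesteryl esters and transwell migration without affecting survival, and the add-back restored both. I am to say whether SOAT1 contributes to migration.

Low esters and altered membrane behaviour in T cells make me ask how the esters were lowered. When it is done with avasimibe, the drug can also suppress glucosylceramide synthase, so the phenotype might come from sphingolipids. That calls for hexosylceramide and ceramide measurements, with pactimibe and eliglustat comparisons, before SOAT gets the credit.

Here, though, she removed the gene, and the cells never saw an inhibitor. A drug's second activity cannot explain anything in these data. The comparable worry for CRISPR is an unintended edit, which her two guides and rescue already address. Any lipid changes that follow from losing SOAT1 would be part of its downstream effect.

I'll therefore do the ordinary analysis. I'll verify loss and restoration of the protein, express migrated cells as a fraction of viable input, and compare control, knockout and add-back within each donor, treating donors as the replicates. If the difference is consistent, I'll report that SOAT1 supports migration under these conditions. No extra inhibitor arms are needed.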